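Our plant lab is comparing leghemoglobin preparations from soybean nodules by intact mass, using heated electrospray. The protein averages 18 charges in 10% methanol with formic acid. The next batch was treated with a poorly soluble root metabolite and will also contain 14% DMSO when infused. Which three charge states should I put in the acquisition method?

Start with 15+ to 17+, since 18 × 0.85–0.9 is roughly 16. Although DMSO evaporates slowly, at this level it can strip two or three charges from acid-unfolded protein, leaving windows around 18+ off centre. Experience varies between labs, so first spray a control with 14% DMSO at your final settings and view the whole envelope. Keep the three adjacent states giving the most total signal, including the tallest peak. Enter each as M/z + 1.007, using the globin's average mass without heme, which acid releases.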